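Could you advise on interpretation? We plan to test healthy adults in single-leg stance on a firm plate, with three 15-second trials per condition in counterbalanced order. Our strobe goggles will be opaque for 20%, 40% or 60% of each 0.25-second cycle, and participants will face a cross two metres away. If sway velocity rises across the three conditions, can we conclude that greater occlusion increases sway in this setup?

Practice is the obvious concern, but your counterbalancing keeps it from favouring any condition.

Your design resembles those in which a single setting shifts two things together, leaving the cause of any trend uncertain. With many goggles, higher levels add opaque time to a fixed clear interval, so they block more vision but flicker more slowly. Those levels aren't an ordered dose: healthy sway plateaus by about 50% occlusion, and people with ankle instability may do worse at the faster setting.

That ambiguity requires the cycle length to change, and yours is always 0.25 seconds. Every condition flickers at 4 Hz, so frequency cannot explain a difference between them. Go ahead with occlusion as an ordered, within-participant factor. A reliable upward trend would show that blocking more of each cycle increases sway over this range at 4 Hz.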